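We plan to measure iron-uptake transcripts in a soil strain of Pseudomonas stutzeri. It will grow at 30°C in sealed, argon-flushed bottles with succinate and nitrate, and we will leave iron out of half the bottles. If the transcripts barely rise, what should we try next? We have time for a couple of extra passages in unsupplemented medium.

You would be taking away a material that the cells use to obtain energy, and then expecting them to spend energy adapting. In that arrangement a faint response can mean that the deprivation is already too severe.

In nitrate-respiring P. aeruginosa, omitting iron can all but stop growth while the starvation markers PrrF and pvdS hardly change, probably because denitrification demands so much iron. Adding the Fe(II)-binding protein calprotectin to replete medium can allow growth and induce both strongly. Even there, laboratories report differing outcomes, so for your denitrifier this is only a suspicion. If it applies, extra passages are unlikely to help, and you might dismiss functional uptake genes as unresponsive.

Check by running omission beside cultures with 5 µM Fe(II), 1 mM calcium and 0, 10 or 20 µM calprotectin, all from replete precultures. Sample while the untreated control is growing actively, and include a zinc-starvation marker, because the protein binds other metals too. Don't score thin cultures or low cellular iron as success. Look for the lowest dose that induces your uptake genes while viable numbers are still going up.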